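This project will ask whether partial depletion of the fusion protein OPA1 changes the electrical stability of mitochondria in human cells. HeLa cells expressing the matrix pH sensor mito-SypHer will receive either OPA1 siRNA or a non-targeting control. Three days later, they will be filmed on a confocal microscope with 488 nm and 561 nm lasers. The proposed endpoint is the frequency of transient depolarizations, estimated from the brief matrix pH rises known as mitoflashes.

**Rationale.** The flash count estimates depolarization frequency only if most depolarizations give a visible flash in both groups. In cultured mouse embryonic fibroblasts, deleting OPA1 almost abolishes detectable flashes and leaves depolarization frequency roughly normal. Laboratories differ in their findings, and the effect is not established for knockdown or for HeLa cells. If it carries over, we would mistake missing flashes for greater stability. We will therefore validate the endpoint first.

**Acquisition.** Both groups will be loaded with the membrane potential dye TMRM at 4 nM. We will record the two probes together at 37°C and about one frame per second, exciting SypHer at 488 nm and TMRM at 561 nm.

**Event detection.** The analyst will see only TMRM at this stage, because selecting events by their flashes would exclude the very events in question. A depolarization will be an abrupt, reversible fluorescence loss that stands out from baseline noise, and we will first try a threshold derived from that noise. Focus shifts will be excluded. We will begin with a few dozen events per group. If they are scarce, we will verify dye loading and mitochondrial polarization before calling them rare.

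**Matching.** Each event will be scored for a SypHer rise at the same location, initially allowing one frame between onsets.

**Calculation.** We will compute depolarizations per cell per minute and coupling, defined as depolarizations with a flash divided by all depolarizations. The reference will be our non-targeting control, since the near-complete coupling of normal fibroblasts cannot be assumed for HeLa cells.

**Decision.** If coupling is high in both groups, flash counts will serve as the endpoint under these conditions. If it is low or unequal, we will report depolarization frequency and coupling, and compare depolarization depth, resting TMRM signal, resting pH and SypHer's response range before proposing a mechanism.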